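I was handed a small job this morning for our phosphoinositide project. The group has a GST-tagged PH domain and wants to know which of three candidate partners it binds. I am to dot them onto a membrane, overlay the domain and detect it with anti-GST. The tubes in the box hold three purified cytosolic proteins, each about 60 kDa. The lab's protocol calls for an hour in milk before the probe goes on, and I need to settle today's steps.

Most people would block the membrane and then add the probe. Is there any reason not to? That order can cost signal when the spots are lipids, perhaps because milk proteins bury their tiny head groups. For lipid spots, I would drop the dried membrane into fresh blocker with the probe already mixed in. But my spots are whole proteins, so there are no head groups to bury, whatever this domain binds in cells. I will block for the hour, probe, wash and detect as written, with GST alone on a duplicate.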